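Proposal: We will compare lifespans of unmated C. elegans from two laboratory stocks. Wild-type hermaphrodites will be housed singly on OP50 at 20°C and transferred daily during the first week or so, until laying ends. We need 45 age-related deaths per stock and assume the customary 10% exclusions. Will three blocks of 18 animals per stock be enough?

Review: Most readers would worry about confusing parents with offspring, but daily transfer prevents that.

The customary allowance interests me more, because a rate established in one kind of animal can conceal much heavier losses in another. Unmated spermless females can lose over half their number to vulval rupture, and briefly mated ones half to internal hatching, so that only 40–45% die of age. Your unmated animals, however, make their own sperm. They are the class that the allowance describes, under conditions in which over 90% are normally retained.

Three blocks give 54 animals and about 49 deaths per stock, which is enough. Reports of exclusion rates are mixed across laboratories, so check yours in the ordinary end-of-study tally, and schedule the three blocks as proposed.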